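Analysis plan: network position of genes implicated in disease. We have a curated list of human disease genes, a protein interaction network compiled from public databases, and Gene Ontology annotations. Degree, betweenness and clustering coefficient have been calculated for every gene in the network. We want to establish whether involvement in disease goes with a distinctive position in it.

Genes reach a disease list because disrupting certain biological processes causes illness, so the list concentrates in those processes. Each process has its own topology: complexes are dense, metabolism is sparse, and multifunctional genes have more partners. Uniformly drawn controls therefore usually overstate the disease-specific difference, and neither systematic screening nor degree matching corrects this. Our main comparison will use non-disease sets with the same functional composition.

1. We will take biological process annotations with their ancestor terms, dropping electronic annotations and, to avoid circularity, those inferred from physical interactions.
2. We will keep terms annotating at least n genes whose children each annotate fewer than n, starting at n = 500 and adjusting to obtain several dozen terms.
3. We will analyze only annotated network genes, removing disease genes, including those of related diseases, from the control pool.
4. We will draw a random set S as large as the disease set D and compute Σₜ(Dₜ − Sₜ)², where Dₜ and Sₜ count genes carrying term t.
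5. We will propose swapping a random member of S for a random pool gene outside S, accepting only if this distance falls. Sampling term by term would fail because each gene brings its other annotations along.
6. We will stop at zero or after 100,000 proposals, confirming a plateau. Independent restarts will supply 1,000 sets, alongside unmatched sets from the same pool.

Matched sets must have much smaller distances than unmatched sets, reproduce the disease set's mean terms per gene, and not be nearly identical to one another. We will repeat the analysis with finer terms.

We will plot disease quantiles against both controls across the interquartile range, estimating p at each quartile as the fraction of control sets at least as extreme. Both comparisons will be reported. A gap that vanishes is consistent with functional composition, while one that persists goes beyond annotated function without proving causation. Unannotated genes and gene-specific study bias remain unaddressed.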